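New colonies can still be appearing on an agar plate days after it was spread with bacteria that overproduce fatty acids. Injured cells probably need varying times to resume growth, so an overnight count makes slow strains seem less viable than they are.

After a coronary artery is tied in adult mice, the rare DNA synthesis in heart muscle cells can peak late in week two, for unknown reasons. Labeling in week one, when neighboring cells proliferate, largely misses it. Either way, prompt responders set a deadline that tardy ones fail.

**Exercise.**

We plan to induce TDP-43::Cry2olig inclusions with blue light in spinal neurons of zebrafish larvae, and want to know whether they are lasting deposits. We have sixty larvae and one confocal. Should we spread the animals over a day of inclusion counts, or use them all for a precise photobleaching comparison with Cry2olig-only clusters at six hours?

**Solution.** The second design scores once, at the control's pace, when sluggish and irreversible structures look alike. Control clusters stand in for the early colonies and neighboring cells, and inclusions that clear later would be mislabeled permanent.

In worm neurons, these inclusions can show no photobleaching recovery at six hours yet dissolve near twelve, eventually leaving mostly nuclear fluorescence. Reports are mixed, and in fish this is only a suspicion, so choose the counts. Image separate groups at 0, 1, 6, 12, 16 and 24 hours after lights-off, with unilluminated siblings. Extend the series if inclusions remain, claim only the duration observed, and place later assays before any decline.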